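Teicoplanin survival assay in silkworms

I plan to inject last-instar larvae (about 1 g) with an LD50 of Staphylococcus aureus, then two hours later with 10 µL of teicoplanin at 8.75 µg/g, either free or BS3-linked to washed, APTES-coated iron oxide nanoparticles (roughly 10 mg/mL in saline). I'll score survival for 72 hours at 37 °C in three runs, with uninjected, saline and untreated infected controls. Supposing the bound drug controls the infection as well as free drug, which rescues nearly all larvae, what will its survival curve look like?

With infection control assumed equal, the curves can differ only if the preparation harms the larvae in some other way. Ten microlitres at 10 mg/mL delivers about 100 µg of particles per larva, or roughly 0.3 mg/mL in a few hundred microlitres of haemolymph.

The carrier is the first candidate. Amino groups from APTES can make a surface cationic enough to disturb membranes or trigger clotting and melanisation. Here, however, some are consumed by coupling, and haemolymph proteins will rapidly coat the rest. Particles that aggregate in saline should mostly be engulfed or enclosed by haemocytes, while the oxide dissolves too slowly to release much of its iron in three days. Cancelling the rescue would require the carrier to kill around half the larvae, which is unlikely at this dose. Aggregation is more likely to cause uneven dosing, so the stock should be resuspended before each injection.

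Chemical carry-over is the second candidate. Free APTES is irritant, and active BS3 would crosslink host proteins, but washing removes soluble silane, linker and sulfo-NHS. Remaining active esters hydrolyse within hours in water near neutral pH. Any azide or other preservative would matter, but none is indicated.

The third is handling combined with heat. Two small injections add only several percent to the haemolymph volume, and 37 °C is stressful for silkworms. Both apply equally to the free-drug group, whose near-complete survival shows that they are tolerable.

The bound-drug curve should therefore stay high and nearly flat, ending at roughly 85–100% survival at 72 hours, close to the free-drug and saline curves. Untreated infected larvae should fall to about half, or lower if the LD50 was defined at an earlier time. An uninfected group given the particles would directly confirm tolerability, but carrier toxicity is unlikely to mask the benefit.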